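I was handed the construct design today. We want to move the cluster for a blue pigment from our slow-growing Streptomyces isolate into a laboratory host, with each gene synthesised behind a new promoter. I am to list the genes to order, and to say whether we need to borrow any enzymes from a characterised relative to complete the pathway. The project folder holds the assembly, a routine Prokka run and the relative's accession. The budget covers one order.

The order depends on knowing which genes our cluster shares with the relative, so what should I trust for that inventory? The Prokka file is handy, but by default Prokka drops reading frames that overlap predicted RNAs. A dubious antisense tRNA is enough. antiSMASH would carry the hole forward even with gene finding enabled, since it skips that step on annotated records. I could omit a needed enzyme, or buy a foreign substitute for one we already have.

So I will begin with bare DNA:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir pigment assembly.fasta`

The relative's sequence gets identical treatment, though I will keep its curated names. I will pair the proteins by similarity and order, then copy our locus tags across by coordinates and strand.

Before proposing to borrow anything, I need a tblastn search and a look at the expected interval. A complete, conserved frame that Prokka left out goes on the order, with the conflict noted. Whether it makes active enzyme is something we still have to test.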